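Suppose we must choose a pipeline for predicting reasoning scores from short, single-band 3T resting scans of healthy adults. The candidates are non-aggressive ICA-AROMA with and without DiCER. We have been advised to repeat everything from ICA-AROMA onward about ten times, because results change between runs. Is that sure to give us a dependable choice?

It exposes the spread, but it does not stabilise any single run or guarantee a clear winner.

Let X be the preprocessed cohort, with exclusions fixed. ICA converges on different components from different random starts s, so the cleaned data are A(X, s). Writing all later steps as G, accuracy is y = G(A(X, s)).

The dependence on s survives even in large cohorts. One run is therefore one draw of y, and fixing the seed only repeats that ICA solution.

DiCER widens the spread, which can match the typical gain from switching pipelines. Whether it magnifies differences in A or adds its own variation is unsettled. Recomputing both A and G captures either.

It follows that we should draw ten starts, as an initial number, and carry each separately through regression, any DiCER, filtering, connectivity and prediction. For each candidate, report (y₁ + … + y₁₀)/10 with the minimum and maximum, and adopt DiCER for accuracy only if its gain stands clear of that spread.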